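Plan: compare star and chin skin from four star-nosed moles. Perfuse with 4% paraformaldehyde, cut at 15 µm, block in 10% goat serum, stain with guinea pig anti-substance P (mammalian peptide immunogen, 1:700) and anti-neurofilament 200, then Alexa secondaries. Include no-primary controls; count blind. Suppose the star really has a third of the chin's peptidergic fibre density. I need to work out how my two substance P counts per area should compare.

The antibody recognises substance P, an eleven-residue peptide whose sequence is essentially invariant across mammals, and paraformaldehyde fixation preserves it well. Could it bind poorly in a mole and make the star look falsely sparse? That would need an altered peptide, which is very unlikely. Star and chin also contain the same peptide and get the same processing, so weak binding would dim both rather than single out the star. Clear fibres in the chin will confirm that the stain works.

The star should therefore give about a third of the chin's substance P count per area, with some scatter among the four animals. I will calculate the ratio within each mole.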